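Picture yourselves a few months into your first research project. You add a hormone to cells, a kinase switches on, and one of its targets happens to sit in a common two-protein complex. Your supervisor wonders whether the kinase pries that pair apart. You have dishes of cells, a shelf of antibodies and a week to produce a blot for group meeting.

Pull down the kinase, and measure the ratio of the two subunits that ride along with it. That choice of bait matters more than anything else you do all week.

Most of you would have grabbed the target, so let's see why that disappoints. Imagine a thousand complexes, ten of them touching the kinase. Five of those lose their partner. Collect the target and you are comparing a thousand partners with nine hundred and ninety-five. Collect the kinase and you are comparing ten with five. Which could you see on a blot?

Start by picking an antibody that catches the kinase whether it is on or off. Next, run a pilot to make sure the interaction survives your detergent, and include phosphatase inhibitors. Divide the fraction of target you recover by the fraction of kinase you recover. That tells you roughly what share is bound, erring low because some washes away.

Now scale up, to milligrams if necessary, with and without hormone. Include IgG beads and check that your inputs agree. Probe for all three proteins, and expose the eluates longer if you must.

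Then work out partner over target, and target over kinase. Does the first fall while the second stays put? The composition has changed. Do both subunits fade together? You have simply caught less complex.

Afterward, knock out the target, which should remove a piggybacking partner. Add an inhibitor to test causation, do any activity assays on the kinase beads, and compare a subunit pulldown if you have lysate left. That remains the right bait when altered complexes pile up after release.

Be modest in your claims. The evidence for this approach is largely one laboratory's blots, and fleeting interactions will escape you. Your kinase might also favor targets that were already alone, and you have yet to show that this little pool drives the hormone response.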